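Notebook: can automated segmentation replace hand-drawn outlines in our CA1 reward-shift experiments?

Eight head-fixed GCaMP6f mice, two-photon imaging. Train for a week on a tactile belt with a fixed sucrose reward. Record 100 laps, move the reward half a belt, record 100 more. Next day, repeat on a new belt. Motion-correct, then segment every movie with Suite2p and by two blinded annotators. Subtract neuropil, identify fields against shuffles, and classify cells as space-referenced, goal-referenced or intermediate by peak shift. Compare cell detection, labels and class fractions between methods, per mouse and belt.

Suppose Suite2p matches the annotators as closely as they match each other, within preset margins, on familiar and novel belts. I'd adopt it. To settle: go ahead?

Both methods start from the same motion-corrected movies, so I am looking for a way that segmentation could lose or alter a cell's signal without this comparison noticing. Suite2p favours active cells, whereas annotators may also outline bright, silent ones. That could change the denominator of the class fractions or exclude sparsely firing cells. However, the plan compares detection as well as labels and fractions, so a consequential difference should show up.

In the densely packed CA1 layer, an outline could merge neighbours or collect their transients. Mixing a space-referenced cell with a goal-referenced one might create an apparent intermediate, and reward-related neuropil could create false goal cells. If Suite2p does this more than the annotators, the cell labels should disagree, even where the overall fractions happen to match. Contamination shared by both methods would matter for the biology, but would not favour keeping manual outlines.

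Axial drift or licking-related movement could make cells fade around the reward shift. Again, both methods face the same frames, and differing sensitivity is part of what is being tested. Peak shift is a simplified classifier, but it is applied identically, and moving the reward half a belt separates the spatial and goal predictions as far as possible.

Finally, hand outlines are not ground truth. That would matter for a claim of absolute accuracy, but the question is replacement, for which agreement between two blinded annotators is a sensible benchmark. Preset margins define acceptable disagreement, and comparisons per mouse and belt should reveal failures confined to a poor window or a novel environment.

I would go ahead as planned. None of these risks seems likely to escape the comparisons already included. If Suite2p meets the margins on both belts, I am fairly confident that adopting it for this preparation and analysis carries little risk.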